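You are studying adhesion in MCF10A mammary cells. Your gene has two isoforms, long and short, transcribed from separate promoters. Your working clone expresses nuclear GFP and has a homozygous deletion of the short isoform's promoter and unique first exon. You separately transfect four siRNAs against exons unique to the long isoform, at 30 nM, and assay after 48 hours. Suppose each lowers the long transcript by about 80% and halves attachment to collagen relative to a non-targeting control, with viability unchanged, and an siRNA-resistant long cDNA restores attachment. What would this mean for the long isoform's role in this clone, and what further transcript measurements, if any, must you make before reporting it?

We should first ask what the siRNAs might hit besides their target. At 30 nM, each could repress unrelated transcripts through its seed sequence, but four separate sequences are unlikely to halve attachment by the same accident, and the resistant cDNA reverses the defect. Transfection reagent and duplex RNA can stress cells, yet the non-targeting control shares that exposure, and unchanged viability argues against our simply counting fewer living cells.

Ordinarily we would also wonder whether knockdown disturbed the short isoform, through shared sequence or feedback on its promoter. Here the targeted exons are unique to the long form, and both copies of the short promoter and first exon are gone. There is no normal short transcript to rise or fall, so measuring it would not help explain the result. Some cryptic product is conceivable, but nothing points to one, and the long cDNA alone restores attachment.

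That cDNA may be expressed above the natural level, and could in principle increase adhesion independently of the original defect. For this to mislead us, though, all four siRNAs would still have to reduce attachment through other targets. Loss and replacement of the same product explains both observations much more readily.

Then we have the clone itself. Nuclear GFP, any peculiarities acquired during cloning, and any effect of the deletion on neighbouring regulatory sequence are present in every arm, so they cannot by themselves create the difference. They could influence how heavily these cells rely on the long isoform, particularly with no short form to cover for it, but that matters only for extending the conclusion to parental MCF10A. The remaining attachment could reflect residual protein or other adhesion routes, and we needn't distinguish those here.

We can report with good confidence that the long isoform is needed for full attachment to collagen in this clone, which lacks the short isoform. No further transcript measurements are required.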